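How do you know what else your marker picks out? Fly researchers use VGAT-Gal4 to manipulate neurons that release GABA. In larvae it also reaches insulin-producing cells, which regulate growth, so a change in body size may be blamed on the wrong neurons.

Microbiologists recognise Listeria serotype 1/2b by a pattern of PCR bands. Yet some strains of other serotypes have lost or gained marker genes and give that very pattern. The mechanisms differ, but both rules admit members that nobody intended.

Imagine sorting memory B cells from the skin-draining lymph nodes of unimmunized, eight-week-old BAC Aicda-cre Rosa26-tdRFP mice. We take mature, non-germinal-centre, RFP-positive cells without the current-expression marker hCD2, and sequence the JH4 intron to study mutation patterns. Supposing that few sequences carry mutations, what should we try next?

Before sequencing deeper, ask who got in. Our counterparts of the insulin cells and mistyped strains are naive cells that triggered Cre while developing. In young spleens they can supply most of this gate, and discarding transitional cells leaves these mature descendants untouched. They would make memory look scarcely mutated.

Laboratories disagree about the extent, and nodes need their own test. So divide the labelled fraction of splenic transitional T2 cells by that of mature non-germinal-centre node cells. A value near one would support the suspicion. Then sort again, requiring IgM⁻IgD⁻ cells with surface IgG or IgA, and pool mice as needed. You'll sacrifice unswitched memory. Compare the fraction of mutated sequences with naive and germinal-centre controls; it should rise if naive cells were diluting it.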